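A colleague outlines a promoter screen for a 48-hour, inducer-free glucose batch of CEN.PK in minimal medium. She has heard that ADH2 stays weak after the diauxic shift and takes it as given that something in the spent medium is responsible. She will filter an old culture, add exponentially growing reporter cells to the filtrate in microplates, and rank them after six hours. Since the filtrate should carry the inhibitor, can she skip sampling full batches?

Keep the full batches. The effect is real: in this strain and type of medium, ADH2 is strong on fresh ethanol and roughly 30-fold weaker after glucose exhaustion. The shortcut, though, depends on an unproven cause. Spent medium is a possible explanation, since post-shift cells switch ADH2 on rapidly in fresh ethanol medium. But ethanol cultures and post-shift batches also differ in density, growth phase, preculture, buffer and vessel. Young cells in a plate of filtrate leave several of those unmatched, so ADH2 could look good there and still disappoint in production.

Grow SSA1, HXT7 and ADH2 reporters, plus GFP-free cells, in the production medium and vessels. Sample during glucose growth, around its exhaustion, and at 24 and 48 hours. Measure glucose and ethanol to locate the shift, and rank background-corrected fluorescence per biomass at harvest.

Expect SSA1 and HXT7 to rise while ADH2 stays low, with some SSA1 expression on glucose. Unless silence on glucose matters more than strength, start with SSA1 for this two-day process and confirm it with the real gene.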